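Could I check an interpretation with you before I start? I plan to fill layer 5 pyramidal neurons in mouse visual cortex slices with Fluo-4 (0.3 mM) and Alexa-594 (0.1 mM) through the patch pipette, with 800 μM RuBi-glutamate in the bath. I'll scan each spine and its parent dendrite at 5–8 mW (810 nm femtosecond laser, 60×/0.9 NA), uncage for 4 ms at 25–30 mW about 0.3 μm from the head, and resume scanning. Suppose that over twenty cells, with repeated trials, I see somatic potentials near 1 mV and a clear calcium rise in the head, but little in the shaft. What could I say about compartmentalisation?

A somatic potential near 1 mV is in the range of a modest synaptic input, and a calcium rise in the head with little in the shaft is what local receptor activation behind a narrow neck should give.

My first thought is that 810 nm also uncages RuBi-glutamate, so could your imaging scans be stimulating the spine? Two-photon excitation goes with the square of power, so 5–8 mW gives roughly 3–10% of the release rate at 25–30 mW. The imaging beam is also moving, spending perhaps tens of microseconds near the head on each pass, compared with 4 ms parked beside it. That makes each pass roughly a thousandth of the uncaging dose, and the glutamate diffuses away between passes. It is too little to matter, and your pre-pulse baseline is recorded with the same scanning anyway.

As for the dye, 0.3 mM Fluo-4 buffers calcium and helps carry it through the neck, so it alters amplitude and decay but would not be expected to create the confinement. Expressing the green change relative to Alexa-594 lets you compare head and shaft despite their different volumes.

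So you could say that activating a single spine produces a calcium rise largely confined to its head, with the little that escapes being diluted and cleared in the shaft. The depolarisation still reaches the soma, so the claim is about calcium, and your result would support biochemical compartmentalisation in these spines.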